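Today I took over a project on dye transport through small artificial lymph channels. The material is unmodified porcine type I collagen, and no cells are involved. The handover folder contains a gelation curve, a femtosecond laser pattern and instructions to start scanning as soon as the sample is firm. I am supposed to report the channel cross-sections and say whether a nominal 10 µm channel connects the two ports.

Firmness does not tell me that this gel can keep a lumen. Freshly set collagen tends to reclose when the laser's bubble collapses, so I will first rest it under buffer for about 24 hours. That interval comes from limited, qualitative experience with rat-tail material at 4 mg/ml. For porcine collagen, I will also scan the same pattern into younger and older samples. Only when they are bubble-free, perhaps two hours later, will I collect reflectance sections and flow 0.5 µm beads. The shortest rest that consistently leaves open, connected lumens becomes our protocol.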